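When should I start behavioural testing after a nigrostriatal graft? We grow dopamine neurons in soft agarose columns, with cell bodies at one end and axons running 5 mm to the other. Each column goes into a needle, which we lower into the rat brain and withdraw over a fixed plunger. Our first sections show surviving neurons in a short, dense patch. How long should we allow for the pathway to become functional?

Best answer: First establish that a full-length pathway arrives. Brain can enter even a 420 µm bore during descent and squash the graft lengthwise. Your fixed plunger protects it only during release.

Heat-seal one end of close-fitting polymer tubing, make three lengthwise cuts through the seal, and slide this sterile sheath over the loaded needle. At depth, clamp the needle, pull the sheath up until it tears open, then withdraw both over the stationary plunger.

Evidence is limited and qualitative, so compare grafts recovered immediately with their preimplantation images before scheduling behaviour.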